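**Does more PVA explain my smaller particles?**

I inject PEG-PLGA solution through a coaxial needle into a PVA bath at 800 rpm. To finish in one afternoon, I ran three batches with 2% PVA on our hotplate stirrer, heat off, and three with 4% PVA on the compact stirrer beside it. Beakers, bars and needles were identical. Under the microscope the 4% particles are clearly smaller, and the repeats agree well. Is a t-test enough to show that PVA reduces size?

**Best answer:** Each PVA level had its own stirrer, so a t-test cannot tell you which change made the particles smaller. Two models set to the same rpm can give mean diameters about a third apart, which can exceed the effect of doubling PVA.

The dial does not measure the agitation that breaks up your droplets. Close repeats offer no protection, since all batches on one stirrer share its bias. Nor can you dismiss the problem by calculating, from diameter scaling as 1/rpm, that the speed error would have to be implausibly large.

Make three independent batches of each formulation on the opposite stirrer. With one value per batch, fit:

log(mean diameter) = PVA + stirrer + PVA × stirrer

Check that 4% PVA gives smaller particles within each stirrer, and report the effects separately if their magnitudes differ. At minimum, repeat one formulation on the other unit. Evidence on this bias is thin, so there is no correction factor to borrow. Until you have those batches, give the sizes and say that both factors changed.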